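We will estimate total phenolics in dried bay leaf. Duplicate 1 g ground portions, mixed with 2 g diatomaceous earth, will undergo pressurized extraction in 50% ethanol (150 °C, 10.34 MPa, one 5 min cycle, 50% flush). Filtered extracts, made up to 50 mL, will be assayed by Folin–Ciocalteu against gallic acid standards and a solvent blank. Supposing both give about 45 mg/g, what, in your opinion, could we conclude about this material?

Your figure corresponds to 45 mg in 50 mL, or 0.9 mg/mL, which is plausible for a phenolic-rich herb and will normally need diluting into the standard range. Its meaning depends on how the extract differs from the gallic acid solutions.

One difference is that Folin–Ciocalteu reagent responds to other reducing substances, which a solvent blank cannot cancel. Your extract will contain sugars, perhaps a little ascorbate, and some browning products formed at 150 °C. To change the broad conclusion, these would have to supply something like a quarter of the signal, or over 10 mg/g. Dried bay has little ascorbate, sugars respond weakly, and a short extraction limits browning. My rough expectation is a few mg/g at most.

Another difference is that bay's flavonoids and proanthocyanidins do not give the same colour per milligram as gallic acid. That could appreciably shift an estimate of their actual mass, but it is accommodated by reporting gallic acid equivalents.

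Finally, the standards bypass extraction, so any material left in the leaf or lost to heat goes uncorrected, and agreeing duplicates would share that bias. Ground leaf in a large excess of hot aqueous ethanol should nevertheless release most of its soluble phenolics, and five minutes in a closed cell allows little destruction. I would expect a modest loss, with phenolics bound to the cell wall largely outside the measurement.

I would conclude that this material is rich in extractable phenolics, at about 45 mg gallic acid equivalents per gram of dried leaf under these conditions, and that the duplicates suggest a repeatable extraction. That is a sound result to report as total phenolic content by Folin–Ciocalteu, with the moisture basis stated. It does not identify the compounds or establish that they make up exactly 4.5% of the leaf's mass.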